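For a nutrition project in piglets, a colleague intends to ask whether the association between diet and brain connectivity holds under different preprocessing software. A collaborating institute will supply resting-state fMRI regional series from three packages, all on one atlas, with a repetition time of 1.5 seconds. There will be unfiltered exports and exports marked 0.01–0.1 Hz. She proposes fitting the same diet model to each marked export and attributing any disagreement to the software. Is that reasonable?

Exports like these come from running each package under several settings and naming the outputs after the requested options. The name can be wrong. In human ABIDE I data, NIAK's "filtered" regional series without global signal regression match its unfiltered ones exactly and are not band-passed, unlike the other three pipelines' series. This is no proof of a fault in the piglet files, but one would let filtering masquerade as software disagreement.

She should subtract each package's two exports for a few piglets. A maximum absolute difference of zero exposes an option that changed nothing. She should then plot spectra using the 1.5-second interval, because duplicates could both be filtered. The signature is a sharp drop above 0.1 Hz.

If only the marked exports show it in all three packages, her plan stands. Otherwise, she should confirm across piglets, then use filtered series throughout if both duplicates are filtered, or unfiltered series throughout if neither is.

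She should compare the software gaps before and after matching, and draw her dietary conclusions from the matched exports.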